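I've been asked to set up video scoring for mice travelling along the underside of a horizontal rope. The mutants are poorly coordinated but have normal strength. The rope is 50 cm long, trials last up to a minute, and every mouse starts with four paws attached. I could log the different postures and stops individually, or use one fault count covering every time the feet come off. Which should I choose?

What bothers me is that a mouse can lose foot contact and carry on perfectly well. Whenever a task can be done with less support than is available, the best performers are probably the ones who can afford to use less. The poorest may hold on with everything they have.

On my rope, a control swinging along by its forepaws would earn repeated faults, while a mutant wrapped around one spot would earn none. I might report that the mutation improves coordination. I can't be sure of that, since a rope offers different holds from a flat mesh.

The inverted grid gives me reason to check, though. There, hindlimb release with the forepaws holding can mark better function, and ataxic mice instead remain attached and make short stops, even when fall times are alike.

I'll log the behaviours individually from coded videos. Hindlimb releases get their own column, apart from missed grasps and grip loss that ends directly in a fall. I'll try 1 s as the shortest stop, fix that threshold on pilot footage, and divide by hanging time if trials differ in length. Then I'll run Spearman correlations against beam missteps within each genotype. If releases go with poor beam walking or early falls, I'll reconsider them as faults.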